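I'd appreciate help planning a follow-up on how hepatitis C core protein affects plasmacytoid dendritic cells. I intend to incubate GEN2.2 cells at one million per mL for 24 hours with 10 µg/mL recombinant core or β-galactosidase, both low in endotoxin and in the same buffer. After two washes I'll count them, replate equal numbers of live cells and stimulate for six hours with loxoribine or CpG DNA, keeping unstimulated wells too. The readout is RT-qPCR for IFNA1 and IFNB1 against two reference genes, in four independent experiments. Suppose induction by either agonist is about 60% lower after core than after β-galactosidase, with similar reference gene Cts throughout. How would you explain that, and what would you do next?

Your two arms share buffer, protein mass, low endotoxin and handling, so the question is what else could differ by the time you stimulate. One possibility is that a day with core kills more cells. However, you wash and replate equal live numbers, then normalize to two reference genes. Losing 60% of the cells afterwards would delay the reference Cts by about 1.3 cycles if you load a fixed fraction of each well, and simple cell loss would cancel in normalization however you load. To explain the result, a large share of cells would have to pass as alive and retain their reference transcripts while being too damaged to respond. That is unlikely, and annexin V staining at harvest would readily check it.

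The other thing that might not cancel is the baseline. If core raised resting interferon transcripts 2.5-fold, fold induction would fall by 60% with no change in stimulated expression. Resting levels are also low enough to make noisy denominators. Your unstimulated wells expose this, so compare the reference-normalized stimulated values directly as well. I would expect the reduction to remain.

I would read your result as core making the cells less able to induce type I interferon. Loxoribine acts through TLR7 and CpG through TLR9, so a similar loss with both points most economically to something shared, such as endosomal function or signalling through MyD88 to IRF7, although it doesn't locate the step.

Next, I would confirm the effect on secreted IFN-α with a core titration and a short time course, to distinguish reduction from delay. Then measure IRF7 abundance and nuclear translocation, alongside TNF or IL-6. Preserved inflammatory cytokines would implicate the interferon branch, whereas loss of both would point upstream, towards uptake, receptors or MyD88. Since six hours allows autocrine amplification, also compare the arms under interferon receptor blockade. A persisting gap would indicate impaired primary induction, while a closing gap would implicate the feedback loop.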